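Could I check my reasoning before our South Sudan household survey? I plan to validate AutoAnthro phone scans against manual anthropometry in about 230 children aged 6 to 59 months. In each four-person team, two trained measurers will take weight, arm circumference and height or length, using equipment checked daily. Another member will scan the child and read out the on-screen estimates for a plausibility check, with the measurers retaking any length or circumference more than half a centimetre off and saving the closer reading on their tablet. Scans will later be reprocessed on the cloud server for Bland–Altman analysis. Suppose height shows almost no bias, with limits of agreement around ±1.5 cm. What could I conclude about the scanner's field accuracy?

The retake rule is what stops me. Your measurers hear the scan estimate, remeasure when they disagree, and keep the closer value, so the scanner helps choose its own reference. Could that be minor? Half a centimetre is comparable to ordinary measuring error in young children, so retakes will be common, and each selection can only shrink the disagreement. Cloud reprocessing won't restore independence, because it uses the same scans.

So ±1.5 cm would probably flatter the scanner, and the near-zero bias could be partly manufactured. You couldn't claim that as field accuracy. I'd hide the estimates, lock the manual readings before scanning, and trigger retakes only on disagreement between the two measurers.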